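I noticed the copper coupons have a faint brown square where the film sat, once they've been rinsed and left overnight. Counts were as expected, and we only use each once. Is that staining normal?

Yes, that's normal. Copper oxidises differently under the wet film than on the dry metal around it, leaving a thin layer of oxide in the shape of the film. It often becomes more obvious after rinsing and a night in air.

Since your counts were as expected and each coupon is used only once, there's nothing to change. If you ever want photographs of the coupons, take them at a consistent time after rinsing, because the patch can keep darkening.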